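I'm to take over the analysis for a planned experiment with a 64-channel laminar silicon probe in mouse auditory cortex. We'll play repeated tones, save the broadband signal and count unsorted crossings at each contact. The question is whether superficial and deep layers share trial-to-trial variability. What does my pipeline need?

I'll start by whitening across channels before thresholding, multiplying the filtered voltages by the inverse square root of their background covariance. Distance alone may not keep events separate. On macaque V1 Utah arrays, many unwhitened crossings coincide within ±0.5 ms despite 400 μm spacing, and correlations run higher. Whitening largely clears those coincidences while sparing most channels' rates and waveforms.

That's unproven for our probe, so I'll compare between-layer coincidences with those after a few milliseconds of jitter. If there's an excess that whitening reduces, I'll use the whitened counts.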